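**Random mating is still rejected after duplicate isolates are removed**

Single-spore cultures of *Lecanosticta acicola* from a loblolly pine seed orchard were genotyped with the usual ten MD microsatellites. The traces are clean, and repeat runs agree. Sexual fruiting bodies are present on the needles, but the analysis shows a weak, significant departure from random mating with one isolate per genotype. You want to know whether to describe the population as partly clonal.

Rule out redundant markers first. MD11 is nested in MD1, and MD6 partly covers MD10, leaving at most eight independent loci. This physical linkage can raise the standardized index of association, r̄d, without any clonality. Go back to the uncorrected table and delete the less reliable member of each pair. Reassign genotypes, clone-correct again, and rerun poppr's `ia` with 999 permutations. Then repeat using the opposite members. Rejection only when partners are included together points to redundancy. If rejection persists, check for mixed lineages before inferring clonality.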